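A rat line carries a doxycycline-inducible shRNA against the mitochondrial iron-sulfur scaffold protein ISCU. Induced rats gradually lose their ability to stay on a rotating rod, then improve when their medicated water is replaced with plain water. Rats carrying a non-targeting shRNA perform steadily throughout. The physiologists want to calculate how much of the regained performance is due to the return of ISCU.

Write mean performance as

Y = f(P) − D × h(P),

where P is protein level, f is drug-free performance, D is 1 on doxycycline and 0 otherwise, and h is drug harm. Because doxycycline inhibits mitochondrial translation, h may grow as P falls.

Withdrawal moves protein from P₀ to P₁ and sets D to zero:

ΔY = [f(P₁) − f(P₀)] + h(P₀).

Controls change by h(normal). Subtracting gives the genotype × withdrawal interaction:

[f(P₁) − f(P₀)] + [h(P₀) − h(normal)].

This can be positive even if no protein returns. Attribution therefore requires changing P while fixing D.

Recode ISCU cDNA to escape the shRNA, package it in an AAV reaching the affected cells, and pilot a dose giving near-normal expression without cardiac overload. Randomize impaired rats to this or empty vector, all on unchanged doxycycline. Their difference estimates the benefit of restoration at that drug exposure. Keep a withdrawal group for comparison.

Support for h depending on P is limited, and laboratories disagree. Check it by giving doxycycline to rats made deficient another way.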